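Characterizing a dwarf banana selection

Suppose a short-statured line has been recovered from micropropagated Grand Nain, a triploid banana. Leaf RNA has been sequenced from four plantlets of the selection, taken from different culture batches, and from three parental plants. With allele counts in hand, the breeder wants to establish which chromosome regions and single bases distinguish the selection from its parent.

Compare every plantlet with the parent on its own, plotting allele loss at well-covered sites heterozygous in all parental replicates. Plantlets may differ in their deletions or cell lineages, so a consensus can omit even the predominant deletion. Pooling also misleads, because equal contributions from deleted and intact samples leave an allele near 1/6, apparently still heterozygous.

Seek support from consecutive genes, using differences among parental samples as background. Within a one-copy deletion, the surviving heterozygous sites approach 1/2. If only a proportion f of cells is affected, alleles unique to that copy approach (1−f)/(3−f). Retain partial and sample-specific regions alongside shared ones.

Verify two sites per region in genomic DNA and measure copy number. Establish prevalence in dozens of plantlets, testing roots, rhizomes and leaves against parental controls, because shoots can retain an allele that underground organs lack.

Point markers follow a stricter rule. They must appear in all four plantlets, be absent from related cultivars and validate in independent plants. Neither list establishes the cause of dwarfing.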